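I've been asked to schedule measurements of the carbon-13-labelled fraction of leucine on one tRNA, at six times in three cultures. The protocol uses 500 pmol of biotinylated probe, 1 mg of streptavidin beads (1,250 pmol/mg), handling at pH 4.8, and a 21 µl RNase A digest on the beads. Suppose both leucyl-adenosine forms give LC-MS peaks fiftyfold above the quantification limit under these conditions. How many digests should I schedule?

Most people would worry about the amino acid hydrolysing off, but the acidic handling guards against that.

I notice instead a capture material supplied far beyond need, and overdoing one step can depress the final yield. In digests this small, spare beads can cost over half the signal, probably by hampering the enzyme. That would mislead me if I were comparing absolute amounts across bead masses, or working near the detection limit.

But my answer is a ratio within each tube. Labelled and unlabelled leucyl-adenosine behave essentially identically during release and recovery, so any loss shrinks both by the same factor. Both also remain easy to quantify. The beads may well be costing signal, but they can't shift the labelled fraction.

I'll schedule eighteen digests plus the usual controls, follow the protocol as written, and divide labelled area by total area.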